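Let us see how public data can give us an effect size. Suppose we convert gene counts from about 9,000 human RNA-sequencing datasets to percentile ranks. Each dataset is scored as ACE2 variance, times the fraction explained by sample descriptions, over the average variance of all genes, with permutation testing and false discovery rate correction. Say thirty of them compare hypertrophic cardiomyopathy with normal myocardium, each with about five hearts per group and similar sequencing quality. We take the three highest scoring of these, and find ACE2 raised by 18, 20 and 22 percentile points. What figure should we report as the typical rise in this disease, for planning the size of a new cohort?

The obvious figure is 20 percentile points, the mean of three results that agree closely and have survived a significance test.

However, we chose those three with a score that rewards a large ACE2 difference between the described groups, which is the very thing we now want to estimate. Could that inflate it much? It would matter little if each study were precise and the true effects similar, but we have only five hearts per group. Suppose, for illustration, that ACE2 varies between hearts with a standard deviation of 10 points. Each study's difference then has a standard error of roughly 6 points. The top three of thirty average about 1.7 standard errors above the mean, so a true rise of 10 could readily appear as 20. Their agreement is little comfort, since all three come from the same tail. Permutation testing and false discovery rate correction address whether an association exists, and leave this inflation in place. Because sample size scales with the inverse square of the effect, assuming double the true rise would give us a quarter of the hearts we need.

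So we should not report 20 as typical. We should pool the signed differences from all thirty datasets, whatever their scores, in a random-effects analysis, and plan around the lower part of its confidence interval. The typical rise is probably smaller than 20, and these three cannot tell us by how much.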